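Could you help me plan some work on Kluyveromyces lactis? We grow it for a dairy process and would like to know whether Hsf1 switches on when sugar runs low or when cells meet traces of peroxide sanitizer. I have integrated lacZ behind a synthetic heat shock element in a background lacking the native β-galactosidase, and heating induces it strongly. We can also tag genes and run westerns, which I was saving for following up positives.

Build GFP fusions to one or two native heat-inducible genes now, and test them alongside lacZ under each process stress. In Saccharomyces cerevisiae, reporters that agree on heat can split elsewhere, with the synthetic element detecting peroxide but hardly starvation, and tagged Hsp26 and Btn2 favoring starvation. Reserving westerns for lacZ positives, and demanding agreement, could cost you both answers. Reports from different labs conflict, and your species may differ too, so establish its pattern directly.

1. Tag the HSP26 and BTN2 counterparts, or similar Hsf1 targets, in separate strains, and verify heat induction.
2. Expose exponential cultures of every strain to a peroxide series extending into the millimolar range, and separately to several hours of low sugar.
3. Express lacZ per milligram of protein and GFP relative to actin. Divide by identically transferred, unstressed controls.
4. Adopt for each stress whichever reporters rise repeatably, even if only one does.
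5. Mutate the heat shock elements in those promoters to see whether the rise depends on Hsf1.

If nothing rises, conclude only that these assays detected no activation.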